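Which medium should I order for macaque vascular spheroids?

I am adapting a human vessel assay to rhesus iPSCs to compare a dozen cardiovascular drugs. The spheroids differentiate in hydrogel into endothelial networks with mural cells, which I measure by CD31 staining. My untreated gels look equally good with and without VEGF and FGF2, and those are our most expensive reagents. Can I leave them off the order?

Order enough for half your wells. Equally good controls tell you that the cells can manage without supplements, but say little about their response to drugs.

In human cultures, unsupplemented networks begin within the spheroids, while added factors encourage sprouts into the gel. Drugs can distinguish these conditions even when your endpoint stain cannot. DAPT, for instance, can leave only rounded endothelial cells with supplements, yet permit thinner, shorter vessels of normal total area without them. Other effects are stronger in basal medium, so keep that too.

After induction, give every drug in both basal medium and medium containing 50 ng/mL VEGF plus 20 ng/mL FGF2. Plate the conditions together, each with vehicle controls. Compare area and branching within each medium, check that the stained structures really are vessels, and follow up changes in either.

The human evidence is slim, and transfer to rhesus needs checking. Look for increased sprouting with supplements near day 6, allowing for different timing, and pilot 20 µM DAPT in both media before committing the panel.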